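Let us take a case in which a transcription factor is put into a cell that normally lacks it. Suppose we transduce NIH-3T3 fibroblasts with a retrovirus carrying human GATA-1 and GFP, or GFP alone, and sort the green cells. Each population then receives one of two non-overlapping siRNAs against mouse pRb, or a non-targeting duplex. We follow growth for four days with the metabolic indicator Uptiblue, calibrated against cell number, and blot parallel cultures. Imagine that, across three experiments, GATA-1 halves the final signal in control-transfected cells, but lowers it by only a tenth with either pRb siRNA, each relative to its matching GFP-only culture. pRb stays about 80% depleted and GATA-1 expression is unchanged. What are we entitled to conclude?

We start with two matched comparisons: GATA-1 costs the cells 50% of their final number when pRb is present, and 10% when it is depleted. Normalising to each GFP-only culture accounts for the general effects of knockdown, the calibration ties signal to cell number, and the blots exclude loss of GATA-1 as the reason for rescue.

Could our siRNAs also be hitting the related protein p107? Two non-overlapping sequences would have to share that off-target activity and give the same rescue, which is unlikely. p107 might change as a consequence of pRb loss, but it typically rises, which would tend to restrain growth and shrink the rescue.

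Could pRb-depleted controls reach confluence early, letting the GATA-1 cells catch up? That would need a pronounced plateau, which our four-day growth curves would reveal, and nothing described suggests one.

We can conclude that GATA-1's inhibition of NIH-3T3 growth depends largely on pRb, since roughly four-fifths of the endpoint deficit disappears on depletion. The remainder could reflect residual pRb or a separate route. This establishes a requirement for pRb in these fibroblasts, while leaving open whether the proteins bind directly and whether the same holds in erythroid cells.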